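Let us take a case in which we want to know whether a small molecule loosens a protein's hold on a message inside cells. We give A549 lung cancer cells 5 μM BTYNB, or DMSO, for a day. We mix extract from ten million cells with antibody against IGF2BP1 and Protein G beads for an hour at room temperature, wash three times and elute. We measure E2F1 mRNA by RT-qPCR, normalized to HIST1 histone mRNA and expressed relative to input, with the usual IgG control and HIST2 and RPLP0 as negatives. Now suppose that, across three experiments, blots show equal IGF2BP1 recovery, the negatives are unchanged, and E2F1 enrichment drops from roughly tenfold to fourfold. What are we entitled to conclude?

The measurement asks what fraction of the available E2F1 mRNA comes down with IGF2BP1, relative to a reference message. Equal protein recovery rules out the simple explanation that treated cells yielded less immunoprecipitated IGF2BP1.

A day of BTYNB could slow the cell cycle and lower E2F1 expression, leaving less message to recover. However, a fall in abundance affects both input and eluate. If E2F1 mRNA halves and the same fraction remains bound, enrichment stays at tenfold. To explain the result, slowed cycling would have to reduce the bound fraction itself by about 60%. An indirect change of that size is possible, but it does not follow merely from slower growth, and nothing here points to it.

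Histone mRNA also falls when fewer cells are in S phase, which might seem to compromise HIST1 as the reference. Its abundance is likewise corrected by input. Its fractional recovery would have to rise about 2.5-fold to create the effect, and that should depress the normalized negatives too. Their stability, especially that of RPLP0, argues against it.

Finally, complexes can dissociate or exchange during an hour at room temperature without crosslinking. Both samples undergo the same handling, so this limits how literally enrichment can be read as occupancy in the cell, but it gives no reason for a selective difference unless treatment has altered the association. Dilution of the drug on lysis would, if anything, allow rebinding and shrink the effect.

The supported conclusion is that BTYNB treatment reduces the association of IGF2BP1 with E2F1 mRNA, with enrichment falling by about 60% and some binding remaining. This is good evidence for a loosened hold in treated cells, beyond any change in message abundance or protein recovery. It does not by itself measure an affinity or show that the compound acts by binding IGF2BP1 directly, which would require an assay with purified components.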